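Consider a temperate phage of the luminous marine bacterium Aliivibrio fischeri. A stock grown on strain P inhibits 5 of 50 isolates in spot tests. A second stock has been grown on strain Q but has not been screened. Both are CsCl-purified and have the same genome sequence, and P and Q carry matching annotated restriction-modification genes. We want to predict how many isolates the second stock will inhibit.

Start with what produces a zone. In a simple model, a phage must attach to a cell and then escape its defences. Let R be the fraction of isolates with a suitable receptor, and let S(h) be the fraction of those whose defences are escaped by particles made in host h. The inhibited fraction is

F(h) = R × S(h).

S can depend on h because a host can methylate phage DNA, protecting it from restriction. Sequence identity fixes base order, purification removes material outside the particles, and annotation establishes gene presence. None forces S(P) to equal S(Q).

The observation F(P) = 0.1 therefore fixes only a product. If R is near 0.1, little broadening is possible. If R is large, Q could yield a severalfold broader stock, even approaching 70% of the panel. **The narrow first result cannot distinguish these cases.** Support for shifts this large is confined to concentrated spots in few hosts, and methylation is unproven as their cause.

The procedure follows from the model.

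1. Because h is a variable, grow the plaque-purified phage on both hosts and keep separate records.
2. Because dose also affects zones, spot equal titres side by side in triplicate, scoring clear, turbid or absent.
3. Because equal totals can hide different targets, divide the shared positives c by the mean of the totals a and b. This gives Dice similarity, 2c/(a+b). Genotype comparisons require h to be held constant.
4. Because a host may affect several phages similarly, estimate F(Q)/F(P) from others grown on both. Otherwise, allow severalfold change either way.
5. Because the model assumes pure, unchanged phage, retest differing stocks after gradient purification and sequence for mutations and host prophages.
6. Because zones can form without replication, plate dilutions and calculate test-strain titre divided by common-reference titre.
7. Because h means the latest host, cross-passage should exchange the ranges. If it does, compare native DNA modifications to examine the mechanism.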